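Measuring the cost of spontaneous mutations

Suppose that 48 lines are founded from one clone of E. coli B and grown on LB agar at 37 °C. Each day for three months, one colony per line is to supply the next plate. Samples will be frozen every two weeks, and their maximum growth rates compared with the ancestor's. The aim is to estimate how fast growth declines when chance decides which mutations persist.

The estimate depends on how cells leave the colony. Touching the same region daily selects for whatever succeeds there, probably endurance in the starved center and speed at the edge. Center-picked lines tend to grow more slowly and withstand heat and ethanol better than edge-picked lines. The former overstate the decline, and the latter understate it, however randomly the colonies were chosen.

The remedy is to mix the entire colony before propagating it. Mark the plate before streaking, and after 24 hours locate the isolated colony closest to the mark. Gather all of it, out to the rim, avoiding its neighbors. Vortex it in 1 mL of sterile phosphate-buffered saline until evenly dispersed, and promptly plate a dilution known to give separate colonies. Periodically determine the viable count per colony, N, and express the decline per generation, allowing log₂N generations per transfer.

Faster mutants still gain during colony growth. Gauge this residual bias by simulating your transfers with and without mutational effects on growth, and use sequencing to count mutations.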